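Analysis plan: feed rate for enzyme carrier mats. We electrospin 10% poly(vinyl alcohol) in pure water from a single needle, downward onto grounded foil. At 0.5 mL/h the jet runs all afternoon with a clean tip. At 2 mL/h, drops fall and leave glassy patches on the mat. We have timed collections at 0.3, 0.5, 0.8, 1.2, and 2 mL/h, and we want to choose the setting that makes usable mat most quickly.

We will treat the onset of wet deposition as the upper limit and select a rate below it.

That rule can mislead with ethyl cellulose in aqueous ethanol, where spinning deteriorates near 10 mL/h but can recover at 100–150 mL/h. The likely reason is that fast flow outruns drying at the tip, while ethanol loss precipitates the polymer in flight. Our only solvent is water. It evaporates slowly, and its loss leaves no nonsolvent behind to set the fiber early. Our tip also stays clean. Extra feed would simply deliver more water to the foil, so we will analyze the existing range.

1. We will vacuum-dry and weigh each collection, then divide by collection time to obtain output.
2. We will calculate yield as dry mass divided by the product of feed rate, time, and polymer mass per milliliter.
3. We will examine electron micrographs and exclude settings that give beads, fused fibers, or film.
4. We will repeat the fastest remaining setting on another day and adopt it if the mat is again dry.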